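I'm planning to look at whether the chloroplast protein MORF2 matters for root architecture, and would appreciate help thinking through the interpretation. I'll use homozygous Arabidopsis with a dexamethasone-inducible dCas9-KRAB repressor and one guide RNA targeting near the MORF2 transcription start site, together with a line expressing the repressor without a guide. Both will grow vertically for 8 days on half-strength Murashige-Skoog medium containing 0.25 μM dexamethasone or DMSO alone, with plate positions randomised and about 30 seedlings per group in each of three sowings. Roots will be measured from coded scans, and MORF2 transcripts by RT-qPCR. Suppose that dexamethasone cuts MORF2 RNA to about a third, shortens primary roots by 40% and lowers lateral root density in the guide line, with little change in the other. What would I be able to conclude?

I first ask what else could shorten the roots when dexamethasone is added. The steroid, the induction system and the repressor itself are all candidates, but the no-guide line experiences them too and barely changes. Provided it induces the repressor to a broadly similar level, these are unlikely to explain a 40% reduction. The DMSO comparison within the guide line also accounts for constitutive effects of its insertion site.

Next I wonder whether the guide silences another gene, which the no-guide line cannot reveal. Partial matches will exist, and dCas9 can bind sites that Cas9 would not cut. To overturn the interpretation, though, a match would need a suitable PAM, lie close to a transcription start site, support substantial repression, and affect a gene whose partial loss strongly restricts root growth. For a reasonably unique guide in the compact Arabidopsis genome, that combination is unlikely. By comparison, the intended target has demonstrably fallen to a third and offers a ready explanation. I would still check the annotation for a neighbouring gene sharing the promoter.

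I then consider how direct the effect is. MORF2 supports plastid RNA editing and chloroplast development, and young roots depend heavily on sugar from the shoot, especially if the medium lacks sucrose. Reduced carbon supply or delayed development could lower both root length and lateral root density. That would be a route by which MORF2 matters, so it limits the mechanistic claim without undoing the finding.

I would conclude that the results are good evidence that normal MORF2 expression is needed for normal primary root elongation and lateral root development under these conditions. They would not establish that MORF2 acts within the root or specifically controls root patterning. A second, independent guide would firm up the attribution, and sucrose supplementation would be a useful first test of whether carbon supply mediates the effect.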